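When two processes can do one job, losing either may go unnoticed. In the worm C. elegans, a weakened fertilization pouch can seem to empty normally while the animal crawls, yet often fails once it is held still. Body movement may be supplying the missing push.

Similarly, non-replicating HIV particles, gently opened with a pore-forming peptide, can make DNA without the shell stabiliser normally added. Leftover membrane possibly steadies them instead. In each case, success says little about what produced it.

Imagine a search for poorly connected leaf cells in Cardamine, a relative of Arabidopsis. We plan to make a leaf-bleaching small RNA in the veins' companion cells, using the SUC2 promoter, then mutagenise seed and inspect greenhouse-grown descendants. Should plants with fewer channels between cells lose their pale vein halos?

The halo is another success with two possible explanations. Besides spreading locally, RNA can ride the sap, which would help much as crawling or membrane might. In Arabidopsis, it boards mostly through primary channels, formed at cell division, and this probably hides defects in secondary channels, added later. We should suspect that Cardamine mutants will also keep halos and be overlooked.

Make the RNA in the leaf's skin, using the ATML1 promoter, so that it must cross secondary channels to bleach the interior. Confirm that expression stays there in Cardamine, and seek partly greener blades with silencing preserved in the skin. Crossing candidates to both reporters should reveal any masking. Before rejecting one for having less RNA, check whether its interior-to-skin RNA ratio is below its parent's.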